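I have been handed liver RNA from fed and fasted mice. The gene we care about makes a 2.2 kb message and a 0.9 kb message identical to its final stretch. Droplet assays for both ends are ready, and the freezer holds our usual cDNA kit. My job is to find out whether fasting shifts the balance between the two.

I need both ends on one cDNA, and the kit's hexamers would separate them. I'll reverse transcribe in a tube with SuperScript IV and one gene-specific primer just beyond the 3′ amplicon, which can preserve nearly 3 kb. Keeping positive droplets below 20%, I'll score double positives as long and 3′-only droplets as short. Poisson-corrected one-step would be my choice for two regions on long, purified synthetic RNA. Either route can mimic fragmentation, and nobody knows why labs differ, so I'll first test RNA whose integrity I know from electrophoresis.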